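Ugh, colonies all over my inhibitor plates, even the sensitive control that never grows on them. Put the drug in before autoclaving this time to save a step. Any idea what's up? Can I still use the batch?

The autoclave almost certainly destroyed the drug. Many inhibitors don't survive 121°C in medium, and growth of your sensitive control means the plates aren't selecting. Don't use this batch for the experiment, and don't trust colonies from it as resistant.

I'd remake them this way:

1. Autoclave the medium without drug, with a stir bar in the flask.
2. Cool it to about 50 to 55°C, ideally in a water bath so it doesn't start setting.
3. Add the drug from a fully dissolved stock at your usual final concentration. Filter-sterilize aqueous stocks, though DMSO stocks generally don't need it.
4. Stir gently for a minute and pour promptly. Once set, store the plates bagged at 4°C in the dark.
5. Streak the sensitive control and a known resistant strain, if you have one, on a new plate and a drug-free plate. Include a plate from an older good batch if any are left.

The sensitive strain should grow only without drug. If it grows on the new plates but not the old ones, check your dilution and make fresh stock. If it grows on both, restreak it from the freezer, since the culture may be mixed or contaminated. If today's colonies look unusual or lie outside where you plated, also incubate an uninoculated plate to check sterility.

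If you're in a hurry, you can spread drug onto ordinary plates, calculating the dose for the agar volume (about 25 mL per plate) and letting it soak in for several hours. That is usually good enough for simple selection, but too uneven for comparing sensitivities. I wouldn't top up the failed batch, since you don't know how much drug or which breakdown products remain.

Keep the plates you've already inoculated if they hold something precious, such as a transformation. You can often recover the real positives by replica plating onto the new batch and restreaking what grows.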